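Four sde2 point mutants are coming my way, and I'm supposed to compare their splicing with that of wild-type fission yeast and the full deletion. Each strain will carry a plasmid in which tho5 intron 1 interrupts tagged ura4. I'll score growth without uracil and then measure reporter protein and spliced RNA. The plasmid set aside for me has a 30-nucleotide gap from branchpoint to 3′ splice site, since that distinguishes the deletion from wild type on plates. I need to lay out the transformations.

A reporter weak enough to separate wild type from the deletion by growth can leave even wild type with very little spliced product. That's the case at 30 nucleotides in this intron. If the top of my protein scale is already faint, I'll have almost no room to place four alleles beneath it.

So I'll transform all six strains with a graded set of about 12, 21 and 30 nucleotides. The 30-nucleotide transformants go onto plates without uracil, in fivefold dilutions, for three days at 30°C. The 21-nucleotide transformants are my first choice for immunoblots, since wild type and the deletion differ more clearly there. Both grow with that plasmid, which is no reason to discard it. The 12-nucleotide version will confirm that detection works.

The point mutants may separate best at other spacings, so I'll look across the set before fixing one construct per assay. RT–PCR will start at 21. Within each assay, I'll compare all the alleles on the same construct, with wild type and the deletion alongside.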